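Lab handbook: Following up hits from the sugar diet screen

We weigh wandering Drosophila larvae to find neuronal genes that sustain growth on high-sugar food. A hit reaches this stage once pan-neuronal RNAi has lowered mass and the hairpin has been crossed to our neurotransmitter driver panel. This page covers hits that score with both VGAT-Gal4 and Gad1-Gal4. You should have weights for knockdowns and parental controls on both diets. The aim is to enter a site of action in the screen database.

The customary move is to enter "GABAergic" because two drivers agree, but they can agree through separate cells. The common lines differ in larvae and only partly match GABA staining. VGAT-Gal4 also labels the insulin-producing cells (IPCs), which regulate growth and lie outside the Gad1-Gal4 pattern.

1. Stain a reporter cross of each driver for Ilp2 and GABA, including the age when weights first separate. Expression depends on the construct and stage.
2. Run Ilp2-Gal4 knockdown beside both drivers on both diets, weighing males and females separately because effects can be sex-specific. A similar deficit implicates IPCs, although this driver also weakly labels some nerve cord neurons. Proceed even if phospho-Akt is normal, as IPCs seem able to alter size independently of insulin-like peptides.
3. Combine VGAT-Gal4, the hairpin, Ilp2-LexA and LexAop-Gal80 to spare IPCs. Compare knockdown with matched controls, with and without this subtraction. Full recovery implicates IPCs, partial recovery suggests several sites, and none points to other cells. This step matters most, because neither pan-neuronal Gal80 nor tsh-Gal80 separates IPCs from other brain neurons.
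4. Confirm that IPCs regain the target protein or lose the reporter. Allow for incomplete protection in roughly a fifth of larvae, which can leave a deficit resembling a second site.
5. If Ilp2-Gal4 and Gad1-Gal4 each have partial effects, put both in one animal. A larger deficit approaching the pan-neuronal one supports additive contributions.
6. Enter "required in Gad1-Gal4-expressing cells", adding IPCs where supported. Reserve "GABAergic" for an intersectional result backed by GABA staining, since other GABA-negative neurons remain candidates.

The functional basis for this procedure is a single gene, and subtraction from VGAT-Gal4 is an untested extension. Let steps 2 to 4 decide whether your hit acts in IPCs.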